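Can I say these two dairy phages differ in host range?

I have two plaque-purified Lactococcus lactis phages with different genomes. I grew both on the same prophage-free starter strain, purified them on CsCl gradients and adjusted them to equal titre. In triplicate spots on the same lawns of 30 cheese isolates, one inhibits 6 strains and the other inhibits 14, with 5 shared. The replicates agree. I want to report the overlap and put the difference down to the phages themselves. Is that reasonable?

Best answer: Yes. Report Dice similarity, 2c/(a+b), where a and b count the strains each stock inhibits and c counts those shared. Yours is 10/20, or 0.50.

I would hesitate if the phages had been grown on different strains. The last host can shift a spot-test range severalfold, even from about a tenth of a panel to about seven tenths, possibly through DNA methylation. An unchanged phage genome, CsCl purification and matching restriction-modification annotations in the hosts would not exclude that effect.

However, you grew both on one starter strain, so a difference in propagation host cannot explain your result. With titres and lawns also matched, you can attribute the difference to phage genotype under these conditions. You need no additional stocks for this claim.

Give the ranges as 6/30 and 14/30, show clear and turbid zones separately, and name the starter in your methods. Call the outcome inhibition, since concentrated spots can clear a lawn without replication. If you later want to claim productive infection, plate dilutions and look for individual plaques.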